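On denaturing blots of the malaria parasite Plasmodium falciparum, a polyclonal serum against the short C-terminal tail of the protein MTRAP detects the native protein but misses it when the degron DDtm is fused to that tail. A degron is a tag meant to trigger protein degradation on demand. Antibodies against other regions show that the fusion is present, so reading the missing band as depletion or failed expression would be wrong.

A possible explanation is that serum against a short peptide recognises only a few sites, which the adjacent tag disrupts. Whether binding is abolished or just too weak to detect isn't established.

To detect this fusion, use an antibody against a region away from the tag. Antibodies against MTRAP's thrombospondin repeats or middle region both reveal the full-length fusion, though they miss a small native fragment that the tail serum detects.

How often other terminal antibodies fail isn't established. With other proteins, organisms or tags, including N-terminal tags, check any antibody directed at the tagged end before trusting a lost signal.

Run lysate from untagged parental cells beside lysate from tagged cells. For a degron, grow the cells under stabilising conditions, such as 2 μM Shield-1 for DDtm. Probe replicate blots with the terminal antibody and an independent antibody against a distant region or the tag. Confirm that the terminal antibody detects the parental protein, then look in tagged cells for a band near the native apparent mass plus the tag mass. It should be absent from parental cells.

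- If both antibodies detect that band, use either for comparisons within the tagged line.
- If only the independent antibody detects it, use that one to measure the fusion.
- If only the terminal antibody detects it, confirm the band's identity with another independent antibody.
- If neither detects it, confirm that the independent antibody works, then check tag integration and expression.

If tagged cells show a native-sized band, check for untagged protein or tag cleavage. For imaging or immunoprecipitation, confirm recognition of the fusion in that assay too.

A degron does not guarantee depletion. A workable test is to compare stage-matched cultures of the tagged line under stabilising and degrading conditions with an antibody that detects the fusion. Calculate depletion as 1 − (degrading signal / stabilised signal), using loading-normalised signals in the linear range. Dilute stabilised tagged lysate to find the detection limit.

A validated terminal antibody remains suitable when knockdown leaves the protein sequence unchanged, as with promoter repression. For a tagged protein, call it depleted only when a fusion band you can demonstrably detect becomes weaker.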